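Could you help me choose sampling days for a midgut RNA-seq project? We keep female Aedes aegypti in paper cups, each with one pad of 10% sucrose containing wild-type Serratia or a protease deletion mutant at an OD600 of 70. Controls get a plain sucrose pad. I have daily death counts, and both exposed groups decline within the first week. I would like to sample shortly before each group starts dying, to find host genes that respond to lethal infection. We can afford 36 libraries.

Repeat the survival assay with drinking water before you choose days. Your exposed females have had only dense suspension to drink, so their curves combine infection with water restriction. Your controls get clean water from their sucrose, which means that genes responding to thirst could pass for infection genes.

The timing could also be far off. Water may delay death by a few days with a wild type but by more than a week with an attenuated strain. Your mutant may have no lethal phase at all. Those sizes are poorly established and may vary with humidity and feeding schedule, so measure your own.

1. Divide one cohort among wild type, mutant and plain sucrose, each with and without water. Use several cups per group, plus spares, and repeat with a second cohort.
2. Supply sterile water on its own cotton, too far from the sugar for wicking, and change it daily. Renew all sugar pads together, with no clean sugar in exposed cups.
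3. At 24 to 48 hours, plate about six guts per group from the spares on selective agar. Look for at least four positives in each exposed group and none in controls. Count again later for clearance.
4. For each treatment, calculate median survival with water minus median survival without. Fit a survival model with a strain-by-water interaction, accounting for cup and cohort, and report the conditions separately.
5. Read survival alongside gut loads. Excess deaths despite water are unlikely to be thirst alone. Longer life at similar loads suggests water stress, whereas lower loads could mean reduced exposure or clearance.
6. Choose sampling days from the curves with water, and collect RNA from cups kept that way.

Three treatments, three shared days and four replicates will use your 36 libraries. Put the last day just before the wild-type decline. If mutant-fed females live as long as controls, treat them as your nonlethal comparison.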